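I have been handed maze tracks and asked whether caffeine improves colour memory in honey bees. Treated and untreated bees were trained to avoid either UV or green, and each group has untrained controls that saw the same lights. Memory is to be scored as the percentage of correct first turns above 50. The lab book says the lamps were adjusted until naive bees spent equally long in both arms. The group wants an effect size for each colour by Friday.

The lamps were balanced on time, yet memory is scored on first turns. If UV holds bees longer, equal time means fewer enter it, perhaps only a third. That would flatter learned UV avoidance and hide learned green avoidance.

I cannot assume that size in this maze, so I will count the controls' first turns and plot their occupancy second by second, looking for crossing curves. For each colour and treatment, I will subtract the matching controls' percentage, instead of 50, from the trained percentage. Only then will I compare caffeine groups.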